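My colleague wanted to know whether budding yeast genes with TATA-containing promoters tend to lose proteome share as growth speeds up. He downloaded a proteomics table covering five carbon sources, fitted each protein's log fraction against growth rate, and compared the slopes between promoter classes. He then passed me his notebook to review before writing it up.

The comparison needs more than one source. Its particular errors and media can flip individual slopes and erase or reverse the difference between classes. Collect all wild-type, steady-state yeast datasets whose growth rates span at least twofold. Fit each separately, then combine each gene's slopes k as Σ(k/SE²)/Σ(1/SE²), where SE is the standard error. Rebuild these values from about 100 random subsets of conditions at each of several sizes. If their correlation with promoter class keeps strengthening up to the full collection, noise is probably still diluting it.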